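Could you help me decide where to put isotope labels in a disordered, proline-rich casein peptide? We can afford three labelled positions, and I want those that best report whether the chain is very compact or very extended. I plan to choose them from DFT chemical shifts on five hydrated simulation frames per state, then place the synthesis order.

With five frames, explicit waters erase most of the separation you need for choosing labels, despite improving amide proton shifts. Run UCBShift-X first, because it is cheaper and discriminates better. Score every nucleus, regardless of type, as the difference between state means over the pooled standard deviation. Fill coverage gaps using DFT with COSMO continuum alone (dielectric 78.4). Findings vary between labs, so first calculate several preselected residues with and without waters within 4 Å, retaining waters where useful separation holds. Order labels at the best positions scoring above 3.29.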